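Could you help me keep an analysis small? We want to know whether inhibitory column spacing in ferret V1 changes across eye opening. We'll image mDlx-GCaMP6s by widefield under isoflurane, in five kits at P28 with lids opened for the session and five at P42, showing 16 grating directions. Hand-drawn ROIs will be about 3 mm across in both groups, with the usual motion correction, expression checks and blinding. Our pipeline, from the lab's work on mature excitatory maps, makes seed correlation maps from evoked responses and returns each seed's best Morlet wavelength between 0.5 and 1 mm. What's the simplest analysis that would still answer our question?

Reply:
The smallest option would be to take each kit's median wavelength from your pipeline and compare five against five, so it is worth asking whether that number would mean the same thing at both ages. Isoflurane and freshly opened eyes may weaken the P28 responses, but amplitude alone should mostly affect noise rather than spacing. Poor direction tuning is also tolerable, because seed correlations need only shared spatial fluctuations. Your matched ROI sizes keep edge effects comparable.

The search range is harder to dismiss. It was chosen for mature excitatory columns, whose spacing already lies toward its upper end. Inhibitory maps at P42 will probably fit, but evoked inhibitory activity in a visually naive kit could form coarser patches or spread broadly with no repeat at all. Your pipeline would still return a best wavelength between 0.5 and 1 mm for every seed. A large developmental change could then look small, or you could report a spacing for cortex that shows no columns. That is a risk rather than a prediction, but it falls directly on your question.

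Simply widening the range only partly helps. A Morlet wavelet spans several cycles, so longer ones quickly overrun a 3 mm ROI, and picking the best fit still does not establish periodicity. The correlation maps you already make offer a more direct measure, since repeating columns produce a trough followed by a second peak as distance from the seed increases.

I would replace the wavelet step with one curve per kit, averaging correlation against distance across seeds, and use the second peak's position as spacing. Compare those values between ages with the animal as the unit. Make the maps without any inherited band-pass filter tuned to mature spacing, since that can manufacture a peak. If a kit has no clear peak within about 1.5 mm, report it as having no resolvable spacing instead of assigning a number. I am fairly confident this will reveal a substantial change, though five kits per age could miss a subtle one.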